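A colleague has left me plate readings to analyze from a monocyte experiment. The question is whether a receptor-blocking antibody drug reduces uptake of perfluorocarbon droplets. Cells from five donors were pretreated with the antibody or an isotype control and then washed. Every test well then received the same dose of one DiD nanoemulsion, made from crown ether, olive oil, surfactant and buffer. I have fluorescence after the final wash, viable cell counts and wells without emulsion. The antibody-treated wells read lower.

I will compare background-subtracted fluorescence per cell in the ordinary way and keep DiD as the reporter. I would worry about unequal brightness if one group had received droplets with a drug packed in beside the dye. That crowding is the setting in which curcumin dims DiD, however far apart their spectra lie. Here the drug is an antibody applied to the cells beforehand, and both groups received the same unloaded emulsion. There is no second formulation to calibrate.

For each donor and treatment, I will subtract the reading of the corresponding wells without emulsion, divide by the viable cell count and average the replicate wells. I will then divide each donor's antibody value by that donor's isotype value.

That gives me five independent ratios. I will plot them all, calculate the mean and confidence interval of their logarithms, and convert back to a fold change. If the interval lies below 1, I will report that the antibody reduces cell-associated emulsion, noting that a plate reader counts both bound and internalized droplets.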